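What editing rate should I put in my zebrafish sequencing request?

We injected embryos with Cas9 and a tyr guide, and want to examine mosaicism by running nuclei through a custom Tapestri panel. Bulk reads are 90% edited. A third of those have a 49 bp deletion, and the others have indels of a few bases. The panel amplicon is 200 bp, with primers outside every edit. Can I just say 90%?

**Best answer:** Put down about 60%. Deletions above roughly 40 bp can be badly undercounted in short droplet amplicons even when the primer sites survive. Yours leaves only 151 bp, which may yield too few reads per nucleus to be called.

For now, count only small indels: bulk editing × (1 − long-deletion share) = 0.90 × 2/3 = 0.60. That estimates what gets reported, and your fish are no less edited.

Support for this rule is slim, so compare deletion sizes from both assays on one nuclear preparation. Return to 90% if the deletion is fully recovered.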